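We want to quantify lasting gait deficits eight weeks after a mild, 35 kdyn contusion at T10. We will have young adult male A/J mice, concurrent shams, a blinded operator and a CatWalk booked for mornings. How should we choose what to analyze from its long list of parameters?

Most people would ask whether the mice will step well enough to leave prints, but after so mild an impact they should. Less obvious is that you depend on one established line having a normal baseline. A stock's own shortcomings can dominate a measurement and bury the effect being sought. Some cultured fly cells move clock proteins into the nucleus sluggishly, probably for want of a transport factor, which could hide differences between protein variants.

Your equivalent is the A/J gait. Even uninjured, these mice have a regularity index around 50% and abnormal print positions, which probably explains why those favorite measures can make injured animals seem recovered.

In this strain the deficit turns up in paw support. Choose girdle support, the percentage of time on just the forepaws or just the hindpaws, as primary, and four-paw support as secondary. Confirm them in a pilot, average at least three uninterrupted crossings per mouse, and test two-sided against your shams, checking whether speed explains any difference.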